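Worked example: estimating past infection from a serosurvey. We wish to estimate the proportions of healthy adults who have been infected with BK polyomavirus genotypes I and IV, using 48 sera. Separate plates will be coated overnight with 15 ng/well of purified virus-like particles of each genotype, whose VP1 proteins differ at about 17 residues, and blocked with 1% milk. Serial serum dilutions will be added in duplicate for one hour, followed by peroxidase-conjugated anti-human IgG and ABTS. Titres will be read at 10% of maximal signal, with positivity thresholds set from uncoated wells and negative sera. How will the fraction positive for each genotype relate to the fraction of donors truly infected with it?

For the fraction positive to equal the fraction infected, I need each plate to detect only antibodies raised by its own genotype. VP1 has about 360 residues, so 17 differences leave the two proteins roughly 95% identical. Those differences cluster in exposed loops and can strongly affect neutralisation, but an ELISA counts IgG bound anywhere, including conserved surfaces and any partly disassembled particles. I'd therefore expect serum from someone infected only with genotype I to bind genotype IV particles.

Would that binding be strong enough to change the call? BK titres are often hundreds of times the detection limit, so even a few percent cross-reactivity could make a serum positive. Uncoated wells and negative sera define background, but neither tests antibodies against the other genotype. Reading titres at 10% of maximal signal doesn't separate them either.

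The error will be lopsided, because genotype I infects most adults and genotype IV is generally less common. As a rough illustration, if 80% had met I and 20% had met IV, cross-reaction in three quarters of the I-only donors would lift apparent IV prevalence to about 70%.

So I expect the genotype IV fraction to overestimate true infection substantially, drifting towards overall BK seroprevalence. The genotype I fraction should be much closer, though somewhat inflated by IV-only donors. To separate them, I'd preincubate sera with excess particles of the other genotype and measure the remaining binding, with same-genotype competition as a control, or compare neutralisation titres against reporter pseudovirions of each genotype.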